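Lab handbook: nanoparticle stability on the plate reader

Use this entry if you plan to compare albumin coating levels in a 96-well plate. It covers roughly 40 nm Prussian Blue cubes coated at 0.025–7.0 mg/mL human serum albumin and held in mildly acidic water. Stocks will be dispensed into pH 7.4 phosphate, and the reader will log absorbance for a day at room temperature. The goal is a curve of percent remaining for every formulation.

1. Assign each well its own first reading in buffer as 100%. This choice matters most. On entering the phosphate, these particles undergo a reversible acid-base change that moves the peak from about 710 to 685 nm and lowers it by roughly a fifth within seconds. Normalizing to a column of water wells would record all of that as destruction.

2. Load the buffer, include buffer-only blanks, and program the reader for 690 nm before adding particles. Any delay after mixing lets real decomposition creep into the baseline.

3. Add stock with a multichannel pipette, mix, and read immediately. If loading is slow, fill and read one column at a time so that every well has a prompt starting value.

4. Seal the plate and continue reading. Confirm in spare wells that the pH holds, because drift changes absorbance even without particle loss.

5. For each new preparation, make equal dilutions in water and buffer, and scan both at once and over five minutes. This shows the size of its initial drop. Repeat for other media or 37 °C, where the same behavior cannot be assumed.

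6. Acidify a freshly buffered aliquot to the pH of the water sample, rescan, and correct for the added volume. Read equal volumes so that the path lengths match. Full recovery after phosphate is unproven, so note any shortfall as possible early loss. Avoid ending near pH 5, where the coated particles aggregate and scattering lifts the whole spectrum.

7. Subtract the blanks and calculate 100 × A(well, time t) / A(same well, time zero). Do not substitute a flat 20% adjustment, since the measured baseline already accounts for that well's actual drop.

8. Average the replicate percentages and plot them as percent remaining after mixing, which is the period they describe.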